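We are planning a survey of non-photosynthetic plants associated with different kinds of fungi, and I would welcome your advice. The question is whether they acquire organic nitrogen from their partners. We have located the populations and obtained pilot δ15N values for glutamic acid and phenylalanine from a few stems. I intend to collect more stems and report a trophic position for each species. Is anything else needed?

Yes, above all you need neighbouring autotrophs. Fungi enrich glutamic acid (Glu), and the plants feeding on them then enrich phenylalanine (Phe), perhaps by 10–20‰. Trophic position depends on Glu minus Phe, so even a wholly fungus-fed plant can score 1 or less.

1. Lay out replicate plots about 2 m square. Collect the target and several autotrophs in each, standardising on young shoots free of fungus. Add pure partner tissue wherever possible.
2. Subtract the plot's autotroph mean from the target's δ15N, treating Glu and Phe separately.
3. Repeat the subtraction with the fungus as the baseline.
4. Look for both compounds to lie clearly above the spread of the autotrophs, with Phe showing the larger rise over the fungus. Together, these support organic uptake.

Expect enrichment over autotrophs of very roughly 10–15‰, tending higher with ectomycorrhizal partners and lower with arbuscular ones. The evidence is too sparse for cut-offs, so cross-check against bulk isotopes and nitrogen concentration. Do not rank the species' dependence by their enrichment.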